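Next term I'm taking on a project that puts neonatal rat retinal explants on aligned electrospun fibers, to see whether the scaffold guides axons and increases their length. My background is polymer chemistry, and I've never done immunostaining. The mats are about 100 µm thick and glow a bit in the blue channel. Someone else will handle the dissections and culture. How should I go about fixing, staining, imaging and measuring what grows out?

Stain the explants on the mat for βIII-tubulin with a red or far-red secondary, and image by confocal, which avoids most of the blue glow. First put a bare mat through the whole procedure to check for shrinkage, dye binding and background. Avoid acetone and xylene-based mountants, which damage many polymers.

Ask your colleague to secure the mats to coverslips or in rings, mark the fiber direction, and supply spare explants on laminin-coated glass for practice. Include random fibers of the same polymer, diameter and coating as your main control.

- Fix in 4% paraformaldehyde in PBS for 30 minutes at room temperature in a hood, then wash three times in PBS. Pipette gently against the wall and never let samples dry.
- Block for an hour in PBS with 5% goat serum and 0.2% Triton X-100.
- Incubate overnight at 4°C with rabbit anti-βIII-tubulin, starting at 1:500 in blocking solution. Omit it from one sample to reveal nonspecific signal.
- Wash three times for 15 minutes, then add goat anti-rabbit Alexa Fluor 647 at 1:500 for two hours in the dark. DAPI can go in too, as nuclei often show despite the glow.
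- Wash again and mount in a glycerol-based antifade with a spacer, explant facing the coverslip, because the mat scatters light.

Collect tiled stacks at 10x or 20x, with steps of 2 to 5 µm and constant settings, then make maximum projections. Capture the scaffold in blue or reflection too, which gives you the local fiber direction. Widefield will do if the mat is flat and axons stay on top.

In Fiji, use SNT to trace the ten longest axons from each explant's edge, and OrientationJ to measure alignment with the tissue masked out. Report length and the fraction of outgrowth within 15° of the fiber axis, where random growth gives about 17%. Trace actual paths, since straighter axons reach farther without being longer. Score blind and average per animal, aiming for about six pups across three litters, with each retina split between conditions.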